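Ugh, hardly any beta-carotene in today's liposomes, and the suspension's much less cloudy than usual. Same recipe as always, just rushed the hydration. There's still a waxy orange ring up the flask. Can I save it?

Yes, probably. That ring is most likely unhydrated lipid with the beta-carotene still in it, which explains the thin suspension too.

Return the suspension to the flask, flush with nitrogen and cover with foil. Rotate for 30 to 60 minutes at least 10 °C above your lipid's transition temperature (room temperature for egg PC, about 55 °C for DPPC), vortexing occasionally. Glass beads or brief bath sonication will help lift a stubborn ring. Make sure the liquid actually reaches it.

Once the wall is clean and the usual cloudiness returns, repeat your sizing step and assay. If orange crystals remain or the colour has faded, start afresh, since more hydration won't fix crystallised or oxidised carotene.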